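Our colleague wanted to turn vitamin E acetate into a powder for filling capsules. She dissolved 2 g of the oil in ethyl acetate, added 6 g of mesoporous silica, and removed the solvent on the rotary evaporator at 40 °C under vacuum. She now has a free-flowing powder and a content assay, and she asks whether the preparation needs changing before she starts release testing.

She can keep her procedure. Cool vacuum evaporation is a concern with crystalline drugs such as fenofibrate, which probably crystallize from the cool solution before they are adsorbed, and so release slowly. The remedy there is to boil off the solvent at atmospheric pressure and save the vacuum for final drying. Her compound, however, is an oil that stays liquid throughout this process, so there are no crystals for extra heat to prevent. She should continue at 40 °C under vacuum, check residual solvent, and begin the release tests.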